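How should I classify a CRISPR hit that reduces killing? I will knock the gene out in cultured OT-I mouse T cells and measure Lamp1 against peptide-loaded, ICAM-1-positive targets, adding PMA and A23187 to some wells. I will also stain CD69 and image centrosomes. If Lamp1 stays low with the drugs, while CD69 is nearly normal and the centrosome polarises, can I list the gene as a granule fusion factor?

That pattern is not enough. Losing the integrin adaptor talin produces it too, and those cells form fewer conjugates. In cultures like yours, the drugs give strong CD69 with modest Lamp1, while robust degranulation against ICAM-bearing targets still needs antigen and LFA-1.

Experience varies from lab to lab, so test your own cells. Give control and knockout cells medium, drugs, loaded targets, or both stimuli, each with LFA-1-blocking antibody or an isotype control. Use 10 ng/mL PMA, 1 µM A23187 and 10 µg/mL antibody for 90 minutes at 37 °C with labelled anti-Lamp1, then stain CD69.

The key comparison is drugs alone against drugs plus targets in controls. Near-maximal Lamp1 from drugs alone supports a granule pathway assignment. If targets add much more, try a conjugate assay next: mix differently labelled T cells and targets, and divide double-positive events by all T cell events.

Follow up adhesion if conjugates drop, remembering that a granule defect can coexist. If they hold steady, examine local signalling, integrin pulling, granule delivery and fusion before classifying the hit.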